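A pollutant analyst, knowing that copper powder degrades certain pesticides, would expect copper granules to do likewise when removing sulfur from extracts. Yet coarse, acid-activated, well-rinsed granules largely spare them in solvent, probably because they expose less surface.

An ecologist might similarly wet natural soil to the percentage of capacity that suits earthworms in artificial soil. Finer pores grip water more tightly, so the worms can be left too dry. Both expectations depend on a property that has changed.

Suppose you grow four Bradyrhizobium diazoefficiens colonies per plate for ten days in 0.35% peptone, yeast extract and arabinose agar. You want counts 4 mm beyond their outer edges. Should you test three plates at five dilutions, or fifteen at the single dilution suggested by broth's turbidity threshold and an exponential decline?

The second option also trusts a rule outside its home, where it will predict the familiar result.

| Source | New case | Error |
|---|---|---|
| Powder | Granules | Losses overestimated |
| Artificial soil | Natural soil | Available water overestimated |
| Broth | Soft agar | Cells underestimated |

Haze and advance swimmers probably contribute here, and all fifteen plates could give uncountable drops.

Choose five dilutions. This clear agar holds about 10⁷ CFU/ml, 100 times the extrapolated value, and gaps between colonies hold about 10⁸. Disperse 100 µl of agar in 900 µl of diluent, and plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶.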